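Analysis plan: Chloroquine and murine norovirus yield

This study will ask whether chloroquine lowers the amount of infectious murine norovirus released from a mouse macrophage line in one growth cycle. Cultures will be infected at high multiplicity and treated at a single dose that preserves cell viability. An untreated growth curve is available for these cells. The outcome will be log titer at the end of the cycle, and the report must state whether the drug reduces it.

Comparisons. Chloroquine will be started either just after adsorption or at the midpoint of the exponential rise on our growth curve. It will remain until all cultures are harvested together. For each schedule, we will subtract treated log titer from that of a drug-free control with matched medium changes. A greater reduction with the later start will indicate that schedule matters.

Rationale. Continuous treatment alone can conceal inhibition. During one cycle of enterovirus D68 in H1HeLa cells, 20 mM ammonium chloride present from the end of adsorption leaves final yield normal, while the same dose begun mid-rise sharply lowers titer. That reversal is not established for chloroquine or norovirus, so we will test for it directly.

Why should a shorter exposure do more? Cells might adjust to prolonged treatment, or sudden dosing might cause a general shock from which only early-treated cultures have time to recover. Both are only possibilities, and our design does not depend on choosing between them.

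Reporting. A reduction confined to the later start will be described as a drug-sensitive window. We will issue a negative finding only if neither schedule lowers titer, and will specify both.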